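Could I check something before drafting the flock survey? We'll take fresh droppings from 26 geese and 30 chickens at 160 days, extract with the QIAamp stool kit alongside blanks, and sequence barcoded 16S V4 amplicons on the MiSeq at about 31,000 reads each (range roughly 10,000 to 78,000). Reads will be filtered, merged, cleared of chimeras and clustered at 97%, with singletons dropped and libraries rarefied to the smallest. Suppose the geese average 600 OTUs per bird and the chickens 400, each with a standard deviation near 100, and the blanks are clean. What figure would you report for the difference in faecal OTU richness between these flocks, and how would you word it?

If this comparison proved wrong despite clean blanks, I'd look first at depth, since blanks can't reveal missed taxa. At 10,000 reads I'd certainly miss rare organisms, but a taxon at 0.05% would yield about five reads and almost always be detected. Rarefaction gives both flocks equal effort. To reverse the ranking, chickens would need over 200 more undetected OTUs per bird than geese, whereas the richer sample usually has more left to find. Depth therefore limits the absolute counts without undermining the comparison.

I'd also wonder about plant DNA in goose droppings, because V4 primers amplify chloroplasts and mitochondria. These collapse into a handful of OTUs, far short of 200, and mostly consume reads, which would understate the geese's lead. I'd remove them before rarefying.

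So I'd report 200 OTUs per bird. The standard error is 100 × √(1/26 + 1/30), or about 27. My wording would be: "At 160 days, observed faecal richness (97% OTUs, rarefied to approximately 10,000 reads) was higher in the goose flock (mean 600, SD 100, n = 26) than in the chicken flock (mean 400, SD 100, n = 30), a difference of 200 OTUs (95% CI approximately 146 to 254), or 50%."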